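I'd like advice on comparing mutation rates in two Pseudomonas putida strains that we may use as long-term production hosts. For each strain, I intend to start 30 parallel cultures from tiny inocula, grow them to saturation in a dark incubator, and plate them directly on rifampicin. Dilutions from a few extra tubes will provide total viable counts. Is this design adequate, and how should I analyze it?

Most people would start with a standard fluctuation analysis, and that is correct here. Extra care is needed when rifampicin resistance is used to score UV mutagenesis in this species, where 100 J/m² can mask a response visible at 5 J/m². Your cultures go from a dark incubator straight onto plates, so there is no irradiation to mask anything.

Estimate mutations per culture by Luria–Delbrück maximum likelihood, correcting for any partial plating, and divide by final viable cells per culture. Run the design unchanged and compare the rates with confidence intervals.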